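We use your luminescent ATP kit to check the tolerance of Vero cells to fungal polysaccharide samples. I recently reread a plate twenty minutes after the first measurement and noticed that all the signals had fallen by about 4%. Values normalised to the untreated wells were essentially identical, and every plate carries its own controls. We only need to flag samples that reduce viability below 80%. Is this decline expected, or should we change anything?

Yes, a decline of about 4% in twenty minutes is expected, and you don't need to change anything. The light output of a glow-type ATP assay decays slowly after the reagent is added. Because all wells fade proportionally, normalising to the controls on each plate cancels the effect, as your reread shows.

Keep reading plates at roughly the same interval after adding reagent, and continue using your 80% threshold.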